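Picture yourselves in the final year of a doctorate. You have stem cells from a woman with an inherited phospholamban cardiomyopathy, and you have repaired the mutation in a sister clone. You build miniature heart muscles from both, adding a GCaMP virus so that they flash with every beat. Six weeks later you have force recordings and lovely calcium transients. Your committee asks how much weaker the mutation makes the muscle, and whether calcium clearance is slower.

Before you answer, ask how that flash is made. GCaMP has to bind calcium, and it keeps doing so when the microscope is off. You have given six weeks of calcium buffering. Healthy muscle may lose a little strength, while muscle suffering calcium-driven damage may gain a good deal. Your reporter can be a partial therapy, enough to make a severe deficit look mild, even at identical doses.

So handle it as you would a drug. Split both clones three ways: no virus, empty vector and sensor. Repeat over independent differentiations, and read force from post bending under matched conditions. In each group, divide mean mutant force by mean repaired force. One minus that ratio, in the group without virus, answers your committee. Next divide the sensor ratio by the empty-vector ratio. A value convincingly above one means the sensor hid some disease.

For clearance, briefly load sensor-free cells with Fura-2 and include time to 80% decay. The dye also buffers, but only briefly.

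We know little about how widely this rescue occurs, which is why you test your own clones.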